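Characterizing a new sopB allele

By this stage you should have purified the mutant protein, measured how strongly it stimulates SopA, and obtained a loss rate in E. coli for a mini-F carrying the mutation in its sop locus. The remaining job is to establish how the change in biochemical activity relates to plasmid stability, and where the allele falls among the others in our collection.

1. Unless the allele is already very unstable, transfer its whole operon to a lac-promoter pSC101 vector. Expression beside sopC, even constitutive expression, can mask defects that raise loss hundreds-fold under separate supply.
2. Introduce a mini-F retaining sopC without sopAB or killing genes, so its partition depends on the supplied proteins.
3. Start with a host lacking Lac repressor in minimal glycerol medium. Test empty vector and wild type, tuning for full wild-type stability, because near-native expression can compress mutant effects.
4. Keep selection on pSC101 only, and plate early to catch rapid loss. Compute L = 1 − (Fₙ/F₀)^(1/n) from the mini-F-bearing fractions initially and after n generations.
5. Rank by L(mutant)/L(wild type), noting the partition-free ceiling, where differences vanish. Plot loss against wild-type activity divided by mutant activity.
6. Verify protein level, copy number, DNA binding, SopA binding and self-association, since other faults also cause loss.
7. File both rates. The native-locus rate shows natural tolerance, while the new one gives a sensitized ranking. Neither defines a minimum activity in cells.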